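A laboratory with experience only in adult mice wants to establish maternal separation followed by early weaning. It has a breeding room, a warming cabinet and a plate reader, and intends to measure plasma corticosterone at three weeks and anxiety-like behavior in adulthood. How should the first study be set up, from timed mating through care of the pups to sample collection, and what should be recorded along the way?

I'd use C57BL/6J with weaning at P17, which is more forgiving than P14. Get ethical approval with humane endpoints that cover poor growth, pilot three litters per group on your chosen diet, then aim for eight to ten per group.

1. Mate about 25 females, preferably proven mothers, checking plugs each morning. House them singly with nesting material by day 16, and call birth P0.
2. At P2, randomize whole litters and standardize to about six pups.
3. Separate for four hours daily on P2 to P5 and eight hours on P6 to P16. Keep littermates together on home bedding at 32 to 34 °C, verified at pup level.
4. Wean at P17 with moistened complete chow on the floor, reachable water and a warm area, weighing daily. Expect little or no resting corticosterone rise on this diet, so make behavior your primary outcome. Recovery gel alone can raise it, though perhaps less with P17 weaning, but adds nutritional stress. Leave controls with their dams until P21 sampling is finished.
5. At P21, collect terminal blood from one pup per sex per litter, early in the light phase and within two minutes of touching the cage. Spin EDTA blood at 2,000 g for ten minutes in the cold and store plasma at −80 °C. Follow the ELISA's dissociation step.
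6. Test remaining littermates blind from P60, using the open field and then the elevated plus maze days later.

Record litter, sex, weights, exact diet and any supplements, deaths, temperatures, separation times, and bleed time and order. Treat the litter as the experimental unit.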